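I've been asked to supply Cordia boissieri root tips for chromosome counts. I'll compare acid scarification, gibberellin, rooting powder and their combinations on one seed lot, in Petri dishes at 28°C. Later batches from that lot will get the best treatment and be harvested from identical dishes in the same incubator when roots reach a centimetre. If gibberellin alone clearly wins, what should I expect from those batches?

I'm picking among unlike treatments in one environment, which rewards whichever is most at home there. That misleads when the winner then moves somewhere different. With this species, gibberellin alone can lead in dishes and lose to the full combination in watered soil, probably in part because it washes off intact stones.

But my seeds never meet soil or irrigation. The dishes, temperature and lot all stay the same, so whatever helps gibberellin in the screen will go on helping it. My screen already is a test under production conditions.

I expect about the same germination, allowing for sampling variation. I'll adopt the dish winner and size each batch from its germination rate.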